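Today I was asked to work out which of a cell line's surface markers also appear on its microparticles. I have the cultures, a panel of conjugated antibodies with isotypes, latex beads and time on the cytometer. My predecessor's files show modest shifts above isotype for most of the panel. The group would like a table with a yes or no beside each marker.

What would a "no" look like? It might look just like those files, because an antibody can bind particles lacking its target more strongly than its isotype does. A tube without particles would miss that too. My real baseline must be the same antibody on particles from cells without the marker.

So my first task is finding such cells for each marker, preferably several types, and confirming that they are negative. I will grow everything serum-free and harvest replicate batches in exactly the same way. Platelet microparticles with anti-CD41 will show that the assay works. Each antibody gets filtered and titrated, then used on equal particle amounts with no change in clone, dye or concentration.

For direct acquisition I will split events by annexin V status. Adding 0.05% Triton will tell vesicles from protein complexes, but not why an antibody bound.

Latex is another surface to stick to, and labs disagree about whether blocking cures that. I will try glycine plus 5% bovine serum albumin and test every antibody on empty blocked beads. If they still light up, I will try labelling first: about 15 µg of particle protein in 100 µl, stained for 15 minutes and washed for one hour at 20,000 × g. The pellet goes into 1 ml with 1 µl of beads overnight at 4°C, followed by a 300 × g wash. I don't know whether aggregates will pellet, so antibody alone goes through as well. Neither order is known to be better, and my negative particles accompany both.

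For the table, signal equals test minus negative particle fluorescence. A marker earns "detected" only if that gap repeatedly exceeds the scatter among negative batches. Otherwise I will enter "no specific staining detected", since faint or tiny vesicles escape the instrument. The evidence is too narrow to borrow a cutoff. Anything borderline or central to the project goes for immunogold electron microscopy.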